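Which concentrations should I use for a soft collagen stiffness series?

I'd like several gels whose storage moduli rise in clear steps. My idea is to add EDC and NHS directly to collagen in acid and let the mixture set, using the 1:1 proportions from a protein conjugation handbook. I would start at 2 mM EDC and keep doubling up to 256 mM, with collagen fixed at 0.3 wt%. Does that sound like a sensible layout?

Borrowing the handbook's 1:1 mixture is common, but it can cost you the clear steps you want. With collagen from tilapia skin, both 1:1 and 1:2 NHS:EDC produce a tighter spread of moduli and a less even dose response than 1:10. Change that first.

Your doubling scheme also spends gels in unhelpful places. For tilapia at 1:10, 10 mM EDC makes a flimsy gel, and stable ones start around 20 mM. Expect roughly 150 Pa at 22 mM, 800 at 50 and 1,500 at 100. By 150 to 200 mM, stiffness has plateaued, though it doesn't drop.

You don't name your collagen, and its source, lot and solution conditions might favor a somewhat different recipe. Make three gels apiece at 22, 50 and 100 mM final EDC, each with a tenth as much NHS. Test them at 37 °C a day later and confirm that G′ exceeds G″. Reopen the ratio and collagen content if you can't reach the span you need. Otherwise, stick with 1:10 and space your series along that curve.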